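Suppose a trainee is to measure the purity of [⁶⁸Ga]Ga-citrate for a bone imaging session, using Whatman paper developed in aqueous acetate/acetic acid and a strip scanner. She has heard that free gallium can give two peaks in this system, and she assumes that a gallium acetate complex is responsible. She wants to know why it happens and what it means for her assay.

**What does the split do?** One free gallium peak stays near the origin. The other travels with the citrate and inflates its apparent purity.

**Is she right about the cause?** Possibly, but spotting conditions or paper grade could also explain it. Her next step is the same regardless.

**What should she do?** Since labs get differing results, she should develop generator eluate and product on separate strips under her usual conditions. If the eluate leaves the product region empty, she keeps her method. Otherwise, she changes to iTLC-SG in acetate and repeats both controls.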